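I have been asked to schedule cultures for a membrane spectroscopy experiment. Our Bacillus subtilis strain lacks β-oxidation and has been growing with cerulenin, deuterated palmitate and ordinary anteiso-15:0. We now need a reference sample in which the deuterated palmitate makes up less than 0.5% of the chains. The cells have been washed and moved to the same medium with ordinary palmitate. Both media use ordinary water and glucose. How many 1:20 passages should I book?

A hasty answer of five to eight passages would waste days by borrowing a schedule from a different problem. That range applies to clearing native fatty acids while cells adapt to a supplied mixture. Dilution is only a best case there, because any synthesis that escapes cerulenin could replace the chains being removed. I would need GC/MS at each passage to know when to stop.

Can these cells replace what I am removing? They cannot. The deuterated palmitate came from a bottle, and that supply has been washed away. With ordinary water and glucose, any newly made chains will be unlabeled. Only inherited molecules count, which is exactly what the usual calculation assumes.

After n passages regrown to the same density, the inherited fraction is 20^(-n). Even if every starting chain were labeled, one passage would leave 5% and two would leave 0.25%, which meets our limit.

I will book two passages, regrow each to the starting culture's density, and keep the cerulenin and fatty acid concentrations unchanged so that the reference stays comparable.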